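A protein can be abundant and still look scarce if the site used to detect it is covered.

The immune receptor Siglec-1, for example, grips sugars on its own cell, which hides it from one tightly binding antibody. Removing the sugars raises staining as though the cell had made more receptor, while a different antibody registers little change.

Similarly, an antibody can find the protein α2δ1 attached to one receptor subunit and miss it on others, perhaps because those molecules are differently sugared. A shared partnership then appears exclusive. In both examples, uneven detection passes for a biological difference.

Consider a worked case.

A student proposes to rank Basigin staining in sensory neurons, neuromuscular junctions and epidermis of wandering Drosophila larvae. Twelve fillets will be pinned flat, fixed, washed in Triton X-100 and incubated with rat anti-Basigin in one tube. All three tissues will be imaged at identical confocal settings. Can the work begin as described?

The ranking assumes that a single antibody sees its target equally well in different surroundings. Identical handling cannot ensure this, since a treatment may obscure a site in one place and spare it in another. Here the tissues stand where the differently sugared cells or the receptor subunits stood. Fixed neurons and junctions stain well, while fixed epidermis gives no specific signal, so a shared protein would appear confined to nerves and synapses. Fixation may hide the site, but unlike the Siglec-1 case, the mechanism is unknown.

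The student should therefore label before fixing, and never accept bright junctions as validation of a blank epidermis. Incubate living fillets in primary antibody at 1:100, without detergent, for 15 minutes at room temperature. Rinse three times in PBS and fix immediately in 4% paraformaldehyde for 18 minutes. Subsequent buffers should contain Tween-20, which this antibody is reported to need instead of Triton. Describe the outcome as accessible surface Basigin, and confirm the epidermal pattern with a GFP protein trap, because antibodies can cluster proteins on living cells.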